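Measuring a living cell often amounts to treating it. I've been reading about SiR-actin, a stain for the cell's internal scaffold, which can make HeLa cells blister, probably by locking filaments in place. The outline being measured is then partly the stain's doing.

Pipettes can push function upwards instead. Recording from the sending neuron strengthens certain rat cortical synapses within half an hour, possibly by diluting an internal brake. In neither case is the apparent baseline an untouched one.

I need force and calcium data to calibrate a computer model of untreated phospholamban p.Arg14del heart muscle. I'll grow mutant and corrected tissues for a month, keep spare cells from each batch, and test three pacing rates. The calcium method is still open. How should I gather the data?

Whichever indicator I pick will engage the process I'm modelling. Expressing GCaMP6f everywhere would be convenient, but it binds its target, as the stain does, and can lift performance, as the pipette does. These mutants grow stronger with it, probably through relief of calcium-driven stress, while controls slip slightly. I'd fit too mild a disease, and equal exposure wouldn't help, because the genotypes respond oppositely.

A month of GCaMP6f is partial treatment, so my force parameters must come from untransduced tissues. I'll run sensor and dose-matched empty-vector arms in both genotypes as separate conditions. For calcium, I'll check the sensor traces against spare cells briefly loaded with Fura-2, including time to 80% decay. That dye also buffers calcium, but those cells will have matured without it.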